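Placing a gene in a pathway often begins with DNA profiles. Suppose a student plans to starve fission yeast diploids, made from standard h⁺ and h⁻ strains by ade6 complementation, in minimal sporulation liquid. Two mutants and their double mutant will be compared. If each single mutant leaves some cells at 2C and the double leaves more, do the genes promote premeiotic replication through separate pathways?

That inference requires the 2C fraction to measure blocked cells. However, even wild-type diploids of this kind can contain cells that mate or fail to express both mating types, probably because mat1 is unstable. Unequal entry into meiosis might therefore imitate an additive defect.

Gating on small cells expressing both mating-type reporters distinguishes arrest from replication, but comparing partial blocks warrants more uniform strains. Cross nonswitching H1Δ17 parents whose mat1 alleles are linked to different antibiotic markers, and select with both drugs. Remeasure all genotypes, including wild type, before assigning any pathway.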